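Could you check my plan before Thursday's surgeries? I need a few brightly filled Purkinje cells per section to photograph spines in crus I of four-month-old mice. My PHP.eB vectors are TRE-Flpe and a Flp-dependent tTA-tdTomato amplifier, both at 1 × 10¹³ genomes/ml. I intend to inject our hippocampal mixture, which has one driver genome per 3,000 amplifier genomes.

Use about a hundred times more driver, aiming for 1:30. Labelling begins when leaked Flpe triggers positive feedback, and this happens less readily in Purkinje cells, so your hippocampal mixture could leave them infected but dark. Combine 3 µl of undiluted amplifier with 1 µl of driver diluted tenfold and 1 µl of diluent. Since the cerebellar ratio is only lightly tested, pilot 1:10 and 1:100 alongside it. If arbors overlap, reduce the driver alone. Thinning the whole mixture lowers genomes per cell, and activation then drops disproportionately.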